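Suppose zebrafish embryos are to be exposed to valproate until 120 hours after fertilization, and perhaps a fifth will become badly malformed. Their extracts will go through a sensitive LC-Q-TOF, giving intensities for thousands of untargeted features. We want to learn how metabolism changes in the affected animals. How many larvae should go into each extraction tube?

Let a metabolite's level be m ordinarily and m + d in malformed larvae. A pool with malformed fraction f averages

(1 − f)m + f(m + d) = m + fd.

With f = 0.2, a doubling reads as a 20% rise, indistinguishable from a mild change in everyone. A single larva makes f zero or one, exposing d, and can yield about as many filtered features as ten.

Labs differ on coverage, so compare about five singles with five pools of ten. If your metabolites remain acceptably precise, extract one scored larva per tube. Otherwise, pool minimally within phenotypes.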